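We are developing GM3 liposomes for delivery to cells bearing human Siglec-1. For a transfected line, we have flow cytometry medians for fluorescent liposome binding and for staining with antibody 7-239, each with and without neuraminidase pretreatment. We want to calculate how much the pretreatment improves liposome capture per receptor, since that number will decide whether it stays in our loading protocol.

Write background-subtracted antibody signal as proportional to N × a, where N is receptor number and a is the fraction that clone can reach. The cell's own sialic acids lower a even for nanomolar 7-239. Liposome signal divided by 7-239 signal is therefore proportional to capture per receptor divided by a. Neuraminidase raises a, cancelling part of your improvement. For 7D2, although it also blocks ligand, a changes little. Stain separately with it and estimate the improvement as R(liposomes)/R(7D2), where R is treated over buffer-only signal. Evidence is limited, so confirm that R(7D2) stays near one.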